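After four weeks in cold preservation solution, slices of human lung look about equally alive by membrane staining whether or not iron chelators were included. Once warmed, however, those stored with chelators have far lower metabolic activity. Iron depletion may be responsible, but whatever the injury is, the stain misses it.

Milk agar has a comparable blind spot. Pseudomonas colonies clear it chiefly with one protease, whereas living on milk protein also requires an enzyme that trims the fragments. Mutants without that enzyme make normal halos and grow poorly alone. A test that covers only some requirements passes everything that fails at the others.

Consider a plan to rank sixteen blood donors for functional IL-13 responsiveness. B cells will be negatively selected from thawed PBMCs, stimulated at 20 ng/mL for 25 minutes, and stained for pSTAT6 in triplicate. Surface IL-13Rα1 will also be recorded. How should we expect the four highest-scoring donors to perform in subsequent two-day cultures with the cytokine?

Both measurements stop short of the outcome. Receptor staining shows that equipment is present, much as membrane staining shows intact cells, and pSTAT6 shows one step working, as the halo does. Neither tests gene induction, the counterpart of metabolism or growth. The leading four may consequently include donors who barely respond, even with excellent triplicates.

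The source of the discrepancy is IL-13Rα1-LOR1a, a receptor isoform with a shortened cytoplasmic tail, whose expression varies among donors. It stains like the full-length receptor and supports STAT6 phosphorylation, but induces many targets weakly and antagonises the full-length form.

The ranking should instead rest on CD23 induction. Divide each donor's cells between IL-13 and medium alone, and after 24 hours stain for viability, CD19 and CD23. The score is the difference between these cultures in the percentage of live B cells that are CD23-positive. Retain pSTAT6 as a diagnostic: a high value with little induction suggests a downstream defect, whereas failure of both may simply mean poor cells.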